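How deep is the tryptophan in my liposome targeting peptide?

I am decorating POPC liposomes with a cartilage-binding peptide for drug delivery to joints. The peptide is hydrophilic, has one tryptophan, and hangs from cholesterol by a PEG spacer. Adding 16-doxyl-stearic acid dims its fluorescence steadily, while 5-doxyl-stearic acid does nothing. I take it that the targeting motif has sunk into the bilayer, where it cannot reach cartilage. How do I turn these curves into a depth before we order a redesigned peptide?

Best answer: Hold the order, because these curves cannot give a depth. A buried tryptophan usually responds to both probes. The 16-doxyl group is mobile and can snorkel up to the interface, so it may be quenching a residue that sits in water. Using its nominal position could put your tryptophan 1–2 nm too deep.

Locate the residue this way instead.

1. Test whether water reaches it, which is the most informative measurement. Excite at 290 nm and titrate acrylamide into the conjugate with and without liposomes. Fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial should slash the quenching constant Ksv, whereas keeping roughly 60% or more is compatible with a surface position. Run untagged peptide too, since Ksv can fall by about a third without any binding.

2. Record emission spectra with and without liposomes. Brighter, bluer emission suggests burial. A peak near 350 nm, little intensity change, or a red shift favors exposure. Conjugates can aggregate in buffer, so anchoring may even uncover the residue.

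3. Show that the conjugate binds, because free peptide also looks exposed. Label liposomes with di-8-ANEPPS and follow the 455/525 nm excitation ratio R at 670 nm emission as peptide concentration [P] rises. Fit R/R₀ = 1 + A[P]/(Kd + [P]). Here R₀ is the ratio without peptide, A is the limiting fractional change, and Kd is the apparent dissociation constant.

4. Read the results together. If the peptide is bound and accessible, place cholesterol in the bilayer and tryptophan at or just above the headgroups. Conclude burial only if strong acrylamide protection and the spectra agree.

The evidence behind this interpretation is narrow, and snorkeling is inferred. It does not fully explain a silent 5-doxyl probe, so check that yours entered the liposomes. For now, report surface placement as a working model with depth undetermined.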